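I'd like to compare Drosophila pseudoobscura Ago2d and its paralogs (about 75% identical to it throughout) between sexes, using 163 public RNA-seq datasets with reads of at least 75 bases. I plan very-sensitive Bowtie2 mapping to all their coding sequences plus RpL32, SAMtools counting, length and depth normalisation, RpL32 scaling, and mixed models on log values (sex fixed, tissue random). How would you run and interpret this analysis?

If this ended with a false claim of Ago2d expression, the step I'd suspect is read assignment, which RpL32 cannot check. However, at 75% identity, a 75-base read carries roughly 19 mismatches against the wrong paralog, while Bowtie2's default end-to-end threshold allows about seven at high-quality bases. Very-sensitive mode searches harder without relaxing that threshold. With the true source also in your reference and no near-identical stretches, misassignment should be negligible.

A false sex difference could instead come from the denominator, since RpL32 abundance varies between tissues, notably the gonads. That could shift a modest ratio but is unlikely to create a difference of tens-fold or more. You can check by comparing with values normalised only to total library size.

I'd run it as planned, mapping end-to-end to all the sequences together, counting confidently mapped primary alignments and adding a small pseudocount before taking logs. Code testes and ovaries as gonad so that sex is compared within tissue, and inspect the tissues separately too. Read each back-transformed sex coefficient as that paralog's fold difference relative to RpL32, and treat reads spread along Ago2d as real Ago2d expression.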